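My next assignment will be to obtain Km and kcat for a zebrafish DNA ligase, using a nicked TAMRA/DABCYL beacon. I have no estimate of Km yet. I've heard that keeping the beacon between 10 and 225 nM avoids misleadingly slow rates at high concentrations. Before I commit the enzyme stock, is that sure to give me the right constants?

No. It is a workable way to get apparent constants, but milder distortion within that window could still lower both. The advice comes from bench experience with one bacterial ligase and one beacon, where the thing to expect is lagging fluorescence and declining rates from about 300 nM, without inhibition by gel. That gives me reason to test my own range.

I'll run 100, 225, 300, 600 and 1,200 nM with readings 5 seconds apart, alongside enzyme-free nicked and sealed standards. If the standards are linear and nothing lags or turns down, I can use the full series.

Otherwise, I need early urea-gel time points with quencher-free substrate, multiplying fraction ligated by substrate concentration to get product. Falling gel rates would make me consider true inhibition. Sustained gel rates would mean fitting v = Vmax[S]/(Km + [S]) only below the affected beacon concentrations, with kcat = Vmax/[E].

Then I'll compare Km with my cutoff, since even twice Km reaches just two-thirds of Vmax. If the two are close, I'll try gel time courses first for the constants.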